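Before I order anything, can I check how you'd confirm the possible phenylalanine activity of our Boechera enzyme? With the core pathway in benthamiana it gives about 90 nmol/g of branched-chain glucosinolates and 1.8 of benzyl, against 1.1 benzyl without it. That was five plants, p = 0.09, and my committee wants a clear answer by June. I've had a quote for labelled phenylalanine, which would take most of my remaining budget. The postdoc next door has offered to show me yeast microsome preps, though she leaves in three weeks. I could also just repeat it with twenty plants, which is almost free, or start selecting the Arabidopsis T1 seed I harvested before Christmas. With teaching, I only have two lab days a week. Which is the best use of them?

I'd spend the next three weeks on microsomes and hold off on the label. Assuming yours is a CYP79, making phenylacetaldoxime from phenylalanine is the direct evidence your committee needs. Benthamiana already makes benzyl glucosinolate without your enzyme, so more plants can't exclude an indirect boost, and labelled phenylalanine would enter that background too.

1. This week, book the postdoc and transform your construct and empty vector into yeast carrying a plant P450 reductase, such as WAT11. Include CYP79A2 as a positive control if available. If you still need to clone, learn on one of her strains meanwhile.
2. In week two, prepare microsomes together and freeze aliquots at -80 °C in buffer with 20% glycerol. Ask whether she can start and induce the cultures around your teaching.
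3. In week three, try 100 to 200 µg protein in 200 µl at pH 7.5, with 1 mM each of phenylalanine and NADPH, for one to two hours at 28 °C. Include empty vector and no-NADPH controls, and run the best branched-chain substrate in separate tubes so it can't compete.
4. Measure both oxime isomers by LC-MS/MS, then repeat to reach three independent preps. A phenylacetaldoxime standard is the thing to order now.

A highly active CYP79 may suppress the leaf's benzyl background, so yours could be contributing anywhere from 0.7 to the full 1.8 nmol/g, before sampling error. That's roughly 1 to 2% of the main products, so a microsome negative only counts if you could detect about 0.1% of the branched-chain activity. You could then report a firm upper limit, which is also a clear answer.

Sow the twenty plants now and infiltrate after she leaves. That should give good power if the difference is near your estimate. Alongside your enzyme and the no-CYP79 control, check for suppression with a similarly active CYP79 that doesn't use phenylalanine, such as CYP79D2, since an inactive mutant may miss it. Put all three in separate patches on each leaf at identical strain doses, analyse them as pairs, and report unsubtracted values with detection limits. If benzyl vanishes with CYP79D2 but persists with yours, that suggests weak real activity, even if it only matches the no-CYP79 level.

If the enzyme won't work in yeast, make microsomes from infiltrated leaves, buying the label only if background oxime gets in the way. The T1 seed can wait, as it's slower and has the same problem with indirect effects.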